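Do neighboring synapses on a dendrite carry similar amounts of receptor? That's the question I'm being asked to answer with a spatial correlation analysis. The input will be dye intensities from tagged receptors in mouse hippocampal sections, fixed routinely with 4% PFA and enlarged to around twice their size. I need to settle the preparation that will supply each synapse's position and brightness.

Cracks would corrupt my neighbor distances, so my instinct is to soften with protease or hot SDS. Yet neither is needed with light anchoring (0.033 mg/ml acryloyl-X) and a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. That gives roughly twofold swelling in pure water without visible cracks.

I'll follow that recipe whole, since labs report different outcomes and another typically fractures or deforms unsoftened brain in water. First I'll map landmarks on a leftover section, expand it and remeasure. Given even doubling, no damage and usable brightness, I'll collect the dataset without softening.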